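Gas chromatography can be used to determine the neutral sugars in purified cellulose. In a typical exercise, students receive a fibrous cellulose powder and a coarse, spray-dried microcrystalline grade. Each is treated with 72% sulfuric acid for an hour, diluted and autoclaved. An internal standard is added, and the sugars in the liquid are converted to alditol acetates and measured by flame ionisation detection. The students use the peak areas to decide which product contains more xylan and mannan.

The chromatograph sees only sugars that reached solution, and an internal standard cannot correct for solid left behind. Some coarse, agglomerated grades hydrolyse incompletely after an hour's swelling, with little warning from crystallinity. Their glucose peak shrinks, making the hemicellulose share look larger.

Ball-mill and dry such material. Wet triplicate 5 mg portions thoroughly with 50 µL of 72% (w/w) acid and allow four hours at room temperature. Carefully add 1.45 mL of water, then autoclave with recovery standards for one hour at 121 °C. Centrifuge and check for sediment before derivatising.

Convert calibrated peaks to sugar masses in the whole hydrolysate. Each polymer's percentage is 100 × sugar mass × anhydro factor ÷ (dry mass × fractional standard recovery), using 0.90 for hexoses and 0.88 for pentoses. The unscaled sum should approach 100. Report any gap, which can remain several percent, and check lignin and extractives.

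The longer swell has had little validation, so run both durations with a readily hydrolysed control. A glucose gain with level xylose and mannose favours four hours, whereas xylose loss reveals degradation.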